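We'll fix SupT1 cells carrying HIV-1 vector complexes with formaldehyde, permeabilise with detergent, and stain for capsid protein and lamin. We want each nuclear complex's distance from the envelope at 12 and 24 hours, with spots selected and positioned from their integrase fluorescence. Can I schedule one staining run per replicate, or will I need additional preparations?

Staining a protein inside an assembly raises the possibility that covered sites will go unseen. Huntingtin clumps can be undercounted with a single antibody, probably because its site is poorly available. Similarly, host CPSF6 hides nuclear capsids, and in SupT1 cells efficient staining takes both the competitor PF74 and methanol extraction. Your nuclear capsid signal will probably be weak.

To bias distances, however, that weakness would have to affect which spots you include or where you place them. Integrase fluorescence determines both, so a complex gives the same distance however poorly its capsid stains. PF74 could itself move the complexes. Schedule one ordinary run per replicate, with both time points stained together.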